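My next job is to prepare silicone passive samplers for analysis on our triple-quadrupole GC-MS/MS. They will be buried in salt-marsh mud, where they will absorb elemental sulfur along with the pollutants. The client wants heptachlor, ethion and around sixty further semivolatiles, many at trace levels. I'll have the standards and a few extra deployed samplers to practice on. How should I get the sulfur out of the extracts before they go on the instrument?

I'll try coarse copper granules first, and prove them on the extra samplers before touching the client's.

The easy choice would be tetrabutylammonium (TBA) sulfite, since EPA's sulfur cleanup method says copper powder may affect certain pesticides. But heptachlor and ethion both come through cold overnight contact with activated, rinsed granules at about 80–90% in clean solvent. Sulfite has its own price, too. Although both treatments typically give 85–90% for semivolatiles in solvent, the lowest tenth sits below about 50% with sulfite and below about 80% with copper. On a list this long, that could matter for several compounds, and a selective detector can't restore what the cleanup has removed.

I don't know which details keep the pesticides intact, so I'll keep them all. I need 10–40 mesh copper, no less than 99.9% pure, activated with concentrated hydrochloric acid. I'll rinse it with ultrapure water, methanol and dichloromethane, three times each. Then I'll feed it into the extract by roughly half teaspoons until fresh granules stop changing color. The vials go into the refrigerator overnight, and get more copper if there is new discoloration.

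My main uncertainty is that those recoveries belong to 1 ng/µL standards in isooctane, whereas I'll have trace amounts and real sulfur. Either treatment can also lose more than half of an occasional compound. I'll pool extract from the spares, spike three aliquots at my working levels before treatment, and treat a fourth without spiking. For every analyte, I'll subtract the unspiked amount from the spiked amount and divide by what I added.

My calibration has to allow for matrix, or enhanced response could flatter those recoveries. I'll also treat a blank, as some phthalates and adipates run high in blanks with both cleanups. My target transitions won't tell me whether sulfur remains, so I'll add a full-scan injection and look for its peak at m/z 64 and 256.

If that peak is gone and the recoveries satisfy the client's needs, copper is my method. If either test fails, I'll run sulfite on a fresh aliquot of the pool and use whichever does better, counting the worst analytes as well as the median.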